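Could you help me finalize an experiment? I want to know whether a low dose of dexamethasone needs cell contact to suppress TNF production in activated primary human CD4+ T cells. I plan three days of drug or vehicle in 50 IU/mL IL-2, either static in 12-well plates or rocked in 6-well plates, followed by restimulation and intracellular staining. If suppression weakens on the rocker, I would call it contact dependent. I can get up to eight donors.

Add a static 6-well arm, and put CD25 and ICAM-1 in your panel. Rocked cells can end up with less of both, even at your IL-2 concentration, and the wider wells might play a part. The drug could therefore be acting on cells in different states, which your design would read as a need for contact. Other labs' results are mixed, so find out what your setup does.

1. Use about three donors first. Activate each donor's cells in a single culture before distributing them.
2. Seed identical static and rocked 6-well plates with the same volume and density, and feed them alike. Retain your static 12-well format too. Include drug and vehicle in every arm.
3. Check that the rocker disperses clusters while leaving viability intact.
4. Stain for both markers at seeding, at roughly 48 hours and on day three before restimulation. Export intensity for all live cells as well as percent positive, which can stay high while cells dim.
5. In vehicle wells, work out log2(rocked intensity / matched static intensity) for each marker and donor. Let the mean and variability determine how many donors you use.
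6. For TNF, calculate log2(drug / vehicle) separately under static and rocked conditions, then compare the two within each donor. This tells you whether rocking changes the drug's effect.

Interpret that last comparison using the markers from your full donor set. If neither responds to motion or plate size, proceed with your original comparison and document their stability. If plate size alone affects them, base your conclusion on the matching 6-well plates. If rocking pushes either one up or down, report any change in suppression as an effect of rocking that may involve agitation and cell state as well as contact.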